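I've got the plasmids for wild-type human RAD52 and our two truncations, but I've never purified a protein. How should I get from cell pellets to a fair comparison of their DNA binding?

Purify all three identically, starting with wild type for practice. Assuming they're His-tagged, keep everything cold and proceed as follows:

1. Sonicate in 50 mM Tris pH 7.5, 500 mM KCl, 10% glycerol, 20 mM imidazole, 1 mM TCEP and protease inhibitors. Spin at 30,000 g for 30 minutes.
2. Bind to nickel resin, wash with 40 mM imidazole and elute with 300 mM.
3. Dilute to 150 mM KCl and immediately run heparin, eluting toward 1 M, to remove nucleic acid.
4. Dilute again and run Resource S (25 mM HEPES pH 7.0, reductant, 0.2 to 0.6 M NaCl). Open rings elute before the weaker-binding closed rings that truncation can favour. Labs differ on whether both occur, so check by electron microscopy and pool separately.
5. Dialyse into 200 mM KCl buffer without imidazole, measure A280 using each construct's extinction coefficient, and freeze aliquots. Aim for A260/280 below 0.7.
6. Titrate 0.5 to 1,000 nM protein against 1 nM fluorescent ssDNA by polarization or gel shift, comparing matching ring forms from two independent preps each.

Save samples throughout for SDS-PAGE to trace any losses.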